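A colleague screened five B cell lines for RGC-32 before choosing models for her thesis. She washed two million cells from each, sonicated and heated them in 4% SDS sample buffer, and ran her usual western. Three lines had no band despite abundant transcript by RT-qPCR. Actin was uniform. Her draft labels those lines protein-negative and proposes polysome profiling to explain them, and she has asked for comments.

The negative labels are premature. SDS alone can underreport RGC-32, and uniform actin says nothing about its recovery. Added salt can expose weak expression and intensify existing bands, so an apparent on/off difference may really be high versus low. Before profiling polysomes, she should lyse matched pellets from every line with and without 300 mM NaCl, keep the handling identical and compare equal cell equivalents on one membrane. The evidence is qualitative, so no particular gain is assured. If a specific band reproducibly improves, she should rescore the whole panel using the salted buffer.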